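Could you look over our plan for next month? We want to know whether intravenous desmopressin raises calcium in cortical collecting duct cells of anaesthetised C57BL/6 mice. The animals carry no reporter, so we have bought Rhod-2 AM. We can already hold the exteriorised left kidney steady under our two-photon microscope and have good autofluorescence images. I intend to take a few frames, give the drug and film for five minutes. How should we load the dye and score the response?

The usual route is injection under the capsule, but this labels proximal tubules and leaves collecting ducts almost dark, even with sulfinpyrazone to block export. Their flat traces would suggest that desmopressin does nothing.

Use micropuncture instead. Dilute a DMSO stock to about 100–200 µM in saline, find distal segments by their late filling with an intravenous, filterable green tracer, and slowly infuse the tubule or neighbouring interstitium through a sharp pipette. Load several sites and wait about 30 minutes. Support for this route is qualitative, so pilot it, checking that duct cytoplasm outshines uninjected regions and that flow continues.

A few baseline frames will not do, because loaded cells can spontaneously peak at roughly three times their resting fluorescence. Record five minutes before and five after dosing at about 1 Hz, having first confirmed that the signal lasts that long. Calculate background-subtracted F/F₀, taking F₀ between peaks. Compare changes in mean signal and peak frequency against vehicle, with mice as replicates. Track luminal diameter, since desmopressin alters urine flow, and finish with local ATP before calling any cell unresponsive.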